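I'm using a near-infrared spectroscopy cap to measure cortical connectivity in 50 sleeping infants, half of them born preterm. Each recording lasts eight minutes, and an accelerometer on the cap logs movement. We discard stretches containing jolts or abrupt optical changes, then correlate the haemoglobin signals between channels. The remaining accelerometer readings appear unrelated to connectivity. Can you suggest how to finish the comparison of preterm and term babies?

Comparing now could attribute to prematurity a difference caused by discarded data. Movement averaged over surviving samples hides both the worst jolts and how much each baby lost.

Across infants, correlate every channel pair's connectivity with samples removed and proportion kept (equivalent for equal durations), alongside mean movement. Shuffle each measure between babies to generate null correlations, and calculate the area that the observed and null densities share. Aim above 95% throughout, a convention borrowed from fMRI. If any measure misses, reconsider artefact correction or exclusions, then repeat every check before comparing groups.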